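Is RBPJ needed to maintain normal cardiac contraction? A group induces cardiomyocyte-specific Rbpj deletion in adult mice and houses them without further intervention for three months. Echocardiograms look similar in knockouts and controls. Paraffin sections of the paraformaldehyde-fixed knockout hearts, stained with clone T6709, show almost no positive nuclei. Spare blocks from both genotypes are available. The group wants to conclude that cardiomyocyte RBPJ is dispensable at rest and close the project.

In tissue sections, T6709 behaves as an indicator of Notch activation, and an unstressed adult heart is nearly negative even with its RBPJ intact.

**Question 1. Do the existing slides support closing the project?**

They do not. Normal contraction argues for dispensability only if the protein was actually removed. Successful and failed induction would both give blank slides with this clone, so the hearts might be working normally because most cardiomyocytes still have RBPJ. Stronger amplification is no dependable remedy.

**Question 2. How should the group measure the loss?**

Above all, they should use a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, on both genotypes. Sections receive heat retrieval at pH 9 and a 5% BSA block, then D10A4 and mouse anti-α-actinin overnight at 4°C. The starting D10A4 dilution is 1:300, moving toward 1:2,000 with amplification. Secondaries follow for one hour at room temperature, and wheat germ agglutinin and DAPI help assign each nucleus to a cell.

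Using the condition that best distinguishes the genotypes, they count cardiomyocyte nuclei and calculate loss as 1 − (K ÷ C), where K and C are the positive fractions in knockouts and controls.

**Question 3. When can they interpret the echocardiograms?**

They must first validate the stain. Controls should have distinct nuclear and weak cytoplasmic labeling, and knockout non-myocytes should stay positive. The contrast between the antibodies is qualitative and has not held in every lab, so they should also run both on adjacent control sections, with injured heart as a positive control for T6709.

If loss is nearly complete, the echocardiograms support dispensability for resting contraction over those three months. If many cardiomyocytes retain RBPJ, the question remains open, and induction needs improving before the project ends.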